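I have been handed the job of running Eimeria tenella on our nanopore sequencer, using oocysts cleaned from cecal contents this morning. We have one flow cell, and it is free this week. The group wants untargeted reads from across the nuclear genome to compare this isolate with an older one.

Pores will read contaminating DNA too, so extracting today could give me almost no Eimeria. Waiting only for sporulation would miss most of the possible gain. I will keep the oocysts agitated in 2% potassium dichromate at about 21°C for five weeks, then wash and extract. That might improve coverage around fortyfold, probably because host and bacterial DNA decays, while organellar reads stay minor. The timing is only loosely established, so I will track parasite nuclear copies per nanogram by weekly qPCR and use the flow cell once they level off.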